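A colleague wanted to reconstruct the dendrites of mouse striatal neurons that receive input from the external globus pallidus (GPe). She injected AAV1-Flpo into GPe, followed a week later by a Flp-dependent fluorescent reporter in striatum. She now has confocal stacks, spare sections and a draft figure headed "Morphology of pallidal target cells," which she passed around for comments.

These cells can become fluorescent in two ways: AAV1 crosses synapses from GPe axons, or it travels backward along striatal axons ending in GPe. The heading assumes the first. The massive reverse projection does not make it wrong, since in rats, AAV1-Flpo at 7 × 10^12 vg/mL appears to label mainly recipients. Results vary between labs, however, so she should check her mice.

She should stain the spare sections for mu-opioid receptor and count somata in striosomes and equal areas of adjacent matrix, within the reporter's spread. For each animal, she then calculates matrix/(matrix + striosome).

That fraction needs two references. One comes from separately labeled, VGAT-positive GPe boutons. The other comes from mice given 5% FluoroGold in GPe at least four days before perfusion. In rats, boutons favor matrix about fivefold, while GPe-projecting cells are evenly distributed. Her references must also differ for the test to work.

If her cells shift strongly toward the bouton pattern, "putative GPe recipients" is justified. If they match FluoroGold, she may be reconstructing retrogradely labeled neurons.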